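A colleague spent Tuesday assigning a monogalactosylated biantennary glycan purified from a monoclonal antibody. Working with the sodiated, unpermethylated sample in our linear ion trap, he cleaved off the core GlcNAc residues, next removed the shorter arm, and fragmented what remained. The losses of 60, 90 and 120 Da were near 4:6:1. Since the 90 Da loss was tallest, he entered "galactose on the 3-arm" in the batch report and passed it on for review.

The entry should be held, because this spectrum supports the 6-arm. A 1→6 linkage ordinarily gives about 5:3.5:1, but it gives about 4:6:1 when the 3-arm is the last piece cleaved from the branching mannose. He removed the shorter arm last, so that second pattern is his reference. Claiming 1→3 would take a 90 Da loss at least five times each of the others.

He should restart from the intact glycan, removing the shorter arm before the core. A shift to about 5:3.5:1 would confirm galactose on the 6-arm.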